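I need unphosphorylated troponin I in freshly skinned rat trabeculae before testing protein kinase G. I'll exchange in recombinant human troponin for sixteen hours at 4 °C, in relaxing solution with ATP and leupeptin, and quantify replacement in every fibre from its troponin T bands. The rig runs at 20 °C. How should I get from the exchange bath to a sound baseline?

Most people would worry about an unnoticed failure of exchange, but your troponin T bands will reveal that. I'm more concerned about sixteen hours in which enzymes and their substrates stay together. Disrupting a cell doesn't switch its machinery off, so what you put in may gradually become something else. In cell homogenates, for instance, the membrane protein MITOL can turn up in the soluble fraction, possibly because an extracting enzyme carries on after lysis.

Your fibres probably retain kinases, and you are supplying both ATP and fresh substrate. Even cold and without added cAMP, troponin I can finish near 0.9 mol phosphate per mol, which could hide a real response to your kinase.

Use lambda phosphatase once exchange is over, since earlier treatment leaves all night for phosphate to return. Mount the fibre and give three rigor washes, then three without EGTA and with 1 mM MnCl₂. Incubate with 3,000 units/mL for an hour at room temperature. After three ten-minute washes in relaxing solution, record immediately.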